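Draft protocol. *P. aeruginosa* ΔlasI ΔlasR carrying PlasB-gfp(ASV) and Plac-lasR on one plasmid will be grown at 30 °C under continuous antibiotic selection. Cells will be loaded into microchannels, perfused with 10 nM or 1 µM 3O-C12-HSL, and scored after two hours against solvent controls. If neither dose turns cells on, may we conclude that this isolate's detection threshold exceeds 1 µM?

Comments. Plasmid loss would be most readers' first suspicion, but continuous selection makes it unlikely.

The inference treats an engineered readout as a faithful measure of the organism. Components taken from other settings may be poorly expressed or unexpectedly slow, and their shortcomings then pass for biology. Here a lac promoter is the only source of receptor, so a high "threshold" could merely reflect missing LasR.

Plac-lasR can be undetectably active in this species, probably through insufficient transcription. As findings differ among laboratories, check before concluding anything:

1. Compare reporter-carrying ΔlasI and double-deletion hosts with solvent and 1 µM for six hours. Retain chromosomal lasR unless complementation is shown.
2. Measure fluorescence decay in nutrient-free, signal-free buffer. The GFP(ASV) half-life can be about six hours, delaying the plateau, so image induction for at least six hours.
3. Pilot log-spaced doses from 1 nM to at least 10 µM, since 1 µM may not saturate. Confirm a plateau, then sample densely around the midpoint.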